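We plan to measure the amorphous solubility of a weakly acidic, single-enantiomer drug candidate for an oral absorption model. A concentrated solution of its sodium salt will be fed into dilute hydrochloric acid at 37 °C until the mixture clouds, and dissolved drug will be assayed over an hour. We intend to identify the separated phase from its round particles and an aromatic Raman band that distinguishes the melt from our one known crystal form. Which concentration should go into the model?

A concentration will count as amorphous solubility only if the phase in contact with that solution is shown to be amorphous at the time of sampling. The proposed criteria cannot show this. Dried (S)-ibuprofen precipitate is crystalline yet shares the melt's marker band. Separately, round wet particles of that drug can contain crystals within about 20 minutes. If those crystals grow inside droplets without disturbing the outline, watching shape would miss the change altogether. Our candidate may or may not behave similarly, so we will test it.

1. We will record full-range Raman references for the salt, the known crystal and the melt, checking that heating has not degraded the drug.

2. We will withdraw wet aliquots at first clouding and at 10, 20 and 60 minutes, keeping turbid liquid and sediment apart. They will be examined at once, without drying, which could alter the form. At each time we will also remove the separated phase from a parallel aliquot at 37 °C and assay the dissolved drug.

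3. We will compare whole particle spectra with the references, including 2850–3100 cm⁻¹, looking for peaks that are additional to or sharper than the melt's.

4. We will rotate those same particles between crossed polarizers. If second harmonic imaging is available, we will overlay it on the Raman map at several laser polarizations, since crystals can appear dark in some orientations.

5. If particles with the melt's marker show birefringence, a second harmonic signal, or extra or sharper peaks, we will abandon the marker and confirm by powder diffraction.

The model will receive the plateau concentration from time points at which the entire spectrum matches the melt and no order is detected. If none qualifies, we will withhold the value and repeat the experiment with earlier sampling.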